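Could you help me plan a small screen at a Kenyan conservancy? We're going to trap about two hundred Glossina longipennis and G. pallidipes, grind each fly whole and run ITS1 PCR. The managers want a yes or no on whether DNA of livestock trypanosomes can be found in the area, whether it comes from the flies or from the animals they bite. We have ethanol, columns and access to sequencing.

Go ahead with whole flies. Including the abdomen can mislead when the aim is the proportion of tsetse infected, as parasites taken in with blood may give a signal there for up to about eight days. Your managers count DNA from a bitten animal as an equally good answer, so a swallowed parasite is a useful find.

1. Put the catch into 95% ethanol, label it by trap and keep it at 4 °C.
2. Crush each fly in its own tube and purify the DNA on a column.
3. Amplify 20–200 ng in a 10 µL ITS1 reaction for 35 cycles, annealing at 58 °C, with your routine controls.
4. Look for bands near 250 bp for T. vivax, 480 bp for T. brucei and 600–700 bp for T. congolense, and sequence representatives as you normally would.

For each trypanosome you identify, tell the managers that its DNA was found in flies caught on the conservancy. List the others as not detected in this catch.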